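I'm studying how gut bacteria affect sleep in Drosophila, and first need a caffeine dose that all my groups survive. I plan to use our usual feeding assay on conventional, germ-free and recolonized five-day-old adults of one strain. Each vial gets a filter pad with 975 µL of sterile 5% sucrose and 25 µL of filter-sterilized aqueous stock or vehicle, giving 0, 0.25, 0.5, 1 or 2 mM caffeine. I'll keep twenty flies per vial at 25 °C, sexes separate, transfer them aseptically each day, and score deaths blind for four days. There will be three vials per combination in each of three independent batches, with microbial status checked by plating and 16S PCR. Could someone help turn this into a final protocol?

For a toxic dose to reveal itself, the caffeine has to reach the pad at the intended concentration, the flies have to drink it, and the controls have to stay alive. Your fortyfold dilution requires a top stock of 80 mM, about 15.5 mg/mL. That dissolves in water at room temperature, although it could crystallize in a refrigerator and leave you underdosing.

Bitterness may reduce feeding somewhat, but the pad is the only source of food and water, so flies are unlikely to avoid it for four days, and deaths from reduced intake would still rightly disqualify a dose. Young adults normally tolerate that long on sucrose, and each group's vehicle control will expose any unusual frailty. Daily transfers limit drying and microbial growth. They may also thin the gut bacteria, but your plating can show that. Quite possibly every dose will be tolerated, which would answer your question perfectly well. I see no reason to alter the design.

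For each batch, prepare 5 mL of 80 mM caffeine, filter-sterilize it, and make serial twofold dilutions in sterile water to 40, 20 and 10 mM, carrying over 2.5 mL each time. Keep the stocks at room temperature. Set up 90 vials of twenty flies, covering three microbial states, two sexes and five doses in triplicate, with 975 µL of sucrose and 25 µL of stock or water per pad. Hold them at 25 °C, transfer aseptically to freshly dosed vials daily, score deaths blind through day four, and check microbial status as planned. After three batches, compare survival by group and sex with the vial as the replicate, and take forward the highest dose at which every group survives about as well as its own control.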